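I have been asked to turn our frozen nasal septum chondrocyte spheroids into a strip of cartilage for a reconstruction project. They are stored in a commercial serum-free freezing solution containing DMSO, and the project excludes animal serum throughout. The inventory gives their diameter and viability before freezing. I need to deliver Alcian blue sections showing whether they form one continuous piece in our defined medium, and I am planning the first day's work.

Above all, I must wash out the DMSO with protein present, and only then lower the protein in stages. Tipping the spheroids into defined medium could kill their outer cells, presumably by oncotic shock. Overall viability might still look fine, but those surfaces would become lasting, glycosaminoglycan-poor seams in my strip. Stock frozen in serum-free solution also benefits from stepwise washing.

The standard sequence after a 37 °C thaw is 10 mL of warm, DMSO-free medium with 90% serum per 1 mL vial, five minutes each in warm 50% and 10% serum, then a serum-free wash and resuspension. Since serum is excluded, I can try human serum albumin at 2.25, 1.25 and 0.25 mg/mL for those stages. That is far less protein, and the evidence is thin, so I must validate it.

I will compare albumin-washed, directly diluted and never-frozen spheroids of the same donor and age. Confocal live/dead images, with an ethanol-killed control, will show whether the surfaces survive. After fourteen days at 2% oxygen, I will examine the joints and measure Alcian blue-positive area.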